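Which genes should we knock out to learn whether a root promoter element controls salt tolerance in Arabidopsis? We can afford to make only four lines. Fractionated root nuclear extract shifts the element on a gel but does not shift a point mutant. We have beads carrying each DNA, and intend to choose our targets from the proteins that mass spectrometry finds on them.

Choosing genes requires identifying the binder. After one pull-down, wild-type beads hold B + F, background plus factor, while mutant beads hold B′ + aF, where a represents leakage. Large, variable backgrounds obscure F, and discarding shared proteins discards it.

Therefore shrink both backgrounds and the control's F beforehand. Incubate half the extract with mutant beads, then transfer its supernatant to fresh wild-type beads. Reverse the order for the control. Evidence is limited, so verify that only the final wild-type eluate shifts the probe. Choose knockouts from its most abundant enriched proteins after confirming binding.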